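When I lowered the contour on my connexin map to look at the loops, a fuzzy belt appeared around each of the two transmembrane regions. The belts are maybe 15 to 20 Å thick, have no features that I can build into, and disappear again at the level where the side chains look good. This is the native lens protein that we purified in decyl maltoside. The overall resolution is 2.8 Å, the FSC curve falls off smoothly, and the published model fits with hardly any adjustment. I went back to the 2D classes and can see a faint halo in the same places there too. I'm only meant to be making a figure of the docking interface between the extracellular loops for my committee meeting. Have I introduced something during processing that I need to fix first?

No, those belts are the decyl maltoside micelles, and there is nothing to fix. A gap junction channel spans two membranes, so each hemichannel carries its own collar of detergent, probably with some residual lens lipid. The molecules sit differently on every particle and average into weak, featureless density. The thickness is right, and the halo in your 2D classes is the same thing.

For the figure in ChimeraX:

- Use the contour at which the side chains look good, and show a side view of the whole channel with the hemichannels in different colors.
- Add a close-up of the docking interface, with the extracellular loops as sticks inside a transparent surface. Displaying density within 2 to 3 Å of those residues keeps it uncluttered.
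- If the loops need a lower contour, use one for that panel. If they look fragmented, try gentler sharpening or a map filtered by local resolution.
- Check the fit of the interface side chains before drawing hydrogen bonds, since you started from a published model.
- Give the contour levels and any zoning in the legend.

You could also overlay a low-pass filtered map in pale gray on the overview and label the belts as detergent. They show your committee where the two membranes would sit.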